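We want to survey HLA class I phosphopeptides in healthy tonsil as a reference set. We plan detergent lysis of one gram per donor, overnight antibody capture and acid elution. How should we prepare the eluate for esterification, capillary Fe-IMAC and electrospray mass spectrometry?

Your target will reach a delicate measurement with leftovers from extraction, and leftovers can turn weak positives into negatives. Sheep nasal swab extracts, for instance, can inhibit PCR so badly that dilution reveals more infected animals.

For you, detergents and polymers probably suppress ionization, so normal peptides could be missing from the reference. Routine C18 can carry these contaminants along while losing hydrophilic peptides.

Limited evidence favours a hydrophilic interaction (HILIC) tip. Bind and wash in 90% acetonitrile/20 mM ammonium formate, pH 3, then elute with 50% acetonitrile/0.2% acetic acid. Add 100 U/mL Benzonase with 2 mM MgCl₂ at lysis to prevent DNA from clogging the capillary. Esterify the dried eluate twice in anhydrous methanolic HCl, stopping each round at 15 minutes to limit side products.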